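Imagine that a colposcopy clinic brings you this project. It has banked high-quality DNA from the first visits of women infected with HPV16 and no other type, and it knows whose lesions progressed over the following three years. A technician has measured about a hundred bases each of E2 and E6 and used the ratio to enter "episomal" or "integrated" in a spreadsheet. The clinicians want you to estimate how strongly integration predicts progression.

Before you fit anything, ask what earned a woman the label "episomal". It means that one hundred bases, out of nearly eight thousand, were unbroken. The circle could have opened in E1 or the late genes without touching them. Expect E2 alone to overlook about a quarter of integrations. Those women land in your comparison group and can weaken a real association.

So go back to the freezer. Span E1 through L1 with five probe assays of 1–2 kb each, leaving as little uncovered as possible. Make the E6/E7 reference similarly long, or ordinary fragmentation will resemble integration. Lengthen the extension step, verify efficiency, and give each reaction its own standard curve.

Now divide each count by the reference and keep the minimum, since averaging would bury a lone break. Read below 0.1 as integrated, 0.1–0.9 as mixed, and above 0.9 as presumed episomal, provided intact controls clear that line. Flag negatives with heavy viral loads, where circles hide integrants, and confirm some calls by junction sequencing. Only then should you model progression.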